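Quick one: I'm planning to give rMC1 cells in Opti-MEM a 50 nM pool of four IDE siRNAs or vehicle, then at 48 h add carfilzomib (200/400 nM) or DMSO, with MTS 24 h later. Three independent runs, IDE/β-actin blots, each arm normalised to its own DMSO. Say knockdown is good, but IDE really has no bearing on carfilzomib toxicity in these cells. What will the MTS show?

Your final number comes from living cells reducing MTS to a soluble formazan, which stays in the well until you read it. Absorbance therefore reflects cell number multiplied by reducing activity per cell, plus some medium background. Knockdown or transfection could lower either term before carfilzomib arrives, but dividing each arm by its own DMSO removes that. If the siRNA wells have 20% less signal throughout, their normalised response is unchanged, provided you subtract cell-free blanks and stay within the linear range.

What wouldn't cancel is a change in drug sensitivity caused by something other than IDE loss. Vehicle doesn't control for siRNA off-target effects, and transfection stress could add to proteasome stress. To separate the curves, though, this would have to shift survival by more than your run-to-run scatter. Pooling puts each sequence at about 12.5 nM, diluting its individual off-target effects, and the acute stress of delivery should have largely passed by 48 hours. It is possible, but it isn't what I would predict.

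Cell density could also affect the response, since crowded cells can be less sensitive and have less drug available per cell. That would probably need a substantial difference in confluence at dosing, which you would see under the microscope and in the raw DMSO absorbances. Nothing you describe suggests one.

So expect carfilzomib to lower the MTS signal by about the same proportion in both arms, probably more at 400 than at 200 nM unless the effect has already plateaued. The normalised values should overlap within experimental scatter despite the clear IDE loss on the blot, even if the raw DMSO readings differ somewhat. If a reproducible gap did appear, you would need a non-targeting pool and individual siRNAs or a rescue before attributing it to IDE.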